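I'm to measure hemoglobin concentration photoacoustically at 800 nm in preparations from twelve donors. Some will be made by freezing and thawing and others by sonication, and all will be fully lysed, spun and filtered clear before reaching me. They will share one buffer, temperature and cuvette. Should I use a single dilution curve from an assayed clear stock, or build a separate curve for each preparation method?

Different processing histories make me ask whether equal amounts will give equal signals. In cloudy material they may not, if the absorber is divided differently between particles and liquid. Concentrated blood is an example: its near-infrared amplitude sinks as cells lyse, even with total hemoglobin fixed, possibly because scattering decreases.

For that to bias a comparison, though, the samples or standards must differ in their share of intact cells. Mine will contain none. Both methods deliver clear hemoglobin solutions, and the standard is one too. Any hemoglobin discarded with the debris is really absent from the solution whose concentration I'm reporting.

I'll use the single curve, spanning the expected concentrations, with the usual fixed geometry and normalization for fluence and gain.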